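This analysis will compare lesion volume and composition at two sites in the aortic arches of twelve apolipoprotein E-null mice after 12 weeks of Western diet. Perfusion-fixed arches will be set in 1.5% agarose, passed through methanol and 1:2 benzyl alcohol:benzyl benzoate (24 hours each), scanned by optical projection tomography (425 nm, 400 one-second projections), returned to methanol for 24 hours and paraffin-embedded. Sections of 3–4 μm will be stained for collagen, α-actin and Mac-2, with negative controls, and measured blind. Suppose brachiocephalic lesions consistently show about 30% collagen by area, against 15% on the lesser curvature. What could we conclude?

The final number is collagen-stained area divided by lesion area, so I need to follow both through the processing. Fixation cross-links the proteins in place, and agarose merely supports the vessel. Methanol and the clearing mixture remove water and lipid, but fibrillar collagen is insoluble in them and stays behind. The return to methanol washes out the clearing agent before embedding.

Could the solvents or light spoil the later staining? The scan amounts to under seven minutes of exposure to violet light, which might bleach some autofluorescence but should not appreciably break down collagen. The solvent steps resemble a long version of ordinary paraffin processing, which fixed α-actin and Mac-2 generally tolerate. To create this result, damage would have to erase half the collagen-positive area at one site while sparing the other, a few millimetres away in the same specimen. I see no plausible reason for that. Staining of the medial smooth muscle and adventitial collagen also gives me built-in positive checks.

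Then I consider the denominator. Lipid leaves with the solvents, and the tissue shrinks, perhaps somewhat more in a fatty lesion. But the lipid mostly leaves holes that still count within the lesion outline, as in any paraffin section. One site would have to lose about half its area relative to the other to produce a twofold difference, which is far more than I would expect. If the collagen-poor lesions collapsed more, that would actually narrow the gap.

I would conclude that, in these mice after 12 weeks of diet, brachiocephalic lesions really are more collagen-rich, with about twice the collagen area fraction of lesser-curvature lesions. The percentages describe processed tissue, and total collagen also depends on lesion volume. The result supports a more fibrous composition at that site, though it does not by itself establish greater plaque stability or explain why the sites differ.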